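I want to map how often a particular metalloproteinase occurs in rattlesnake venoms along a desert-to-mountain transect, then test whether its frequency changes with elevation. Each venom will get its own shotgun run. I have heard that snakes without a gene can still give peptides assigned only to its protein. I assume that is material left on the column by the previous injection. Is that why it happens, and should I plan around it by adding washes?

The effect is real for one venom metalloproteinase at least, but its cause has not been established. Carryover is a candidate, as is misassignment from related proteins. The peptides might also truly be in the venom, coming from a partial gene or an unannotated relative. You therefore cannot count on washes to remove them.

Do plan for background, because a two-peptide rule would score such snakes as positive and could flatten your elevation trend. Measure it by running a venom rich in the target, your usual washes, and then venom from a snake known to lack the gene but to make the related proteins. Use one set of search parameters for these and the transect samples, and turn match-between-runs off. If the negative shows no unique peptides, ordinary rules may be adequate for this target.

Otherwise, that negative sets the level to beat. Define the scorable sequence by excluding regions shared with relatives or undetected in every sample. For each snake, record how much of it is covered and how abundant the same peptides are. A negative can reach a little under half coverage in the metalloproteinase domain, while convincing positives approach full coverage with much higher counts. Nobody has shown that coverage improves on abundance alone, so plot both and see whether it changes any calls.

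Score snakes well above background as present and those with spotty, trace evidence as probably absent, recognizing that very low expression looks the same. Apply the analysis to an abundant relative expected in every venom to catch poor loading. Verify representative calls and resolve doubtful ones by genomic sequencing, full-length transcripts or a specific antibody.

Should you multiplex positives and negatives with tandem mass tags, abandon coverage, compare intensities with known negatives in the same batch, and verify independently. For your transect, keep the usual washes, add the control pair, and fit the elevation model to calls made against that background.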